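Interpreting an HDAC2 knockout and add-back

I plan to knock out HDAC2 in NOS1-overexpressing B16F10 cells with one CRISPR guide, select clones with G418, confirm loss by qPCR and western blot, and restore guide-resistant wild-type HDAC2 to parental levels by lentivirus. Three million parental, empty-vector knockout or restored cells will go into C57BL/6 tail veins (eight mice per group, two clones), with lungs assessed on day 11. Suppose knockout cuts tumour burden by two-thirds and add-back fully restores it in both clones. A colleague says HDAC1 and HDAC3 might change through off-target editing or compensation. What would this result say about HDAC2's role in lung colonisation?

The chain begins with the guide, which could cut elsewhere, including in a related HDAC gene. Cloning then retains one cell's mutations and peculiarities while discarding the rest of the population. Either could reduce lung burden, but both would persist after add-back. Full rescue in two clones leaves very little of the effect for them to explain.

Next, HDAC2 protein disappears, and its places in corepressor complexes may be taken by HDAC1. This compensation is plausible, often occurs at the protein level, and is less expected for HDAC3, which occupies different complexes. However, it would usually soften the phenotype. Even if a paralogue change contributed to the defect, its reversal by HDAC2 would place it downstream of HDAC2 rather than make it an independent cause.

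After injection, cells may die in the circulation, be cleared by immune cells, or lodge and grow. Cas9 or selection markers could increase immune clearance relative to parental cells, but the restored cells share the knockout's engineering history and recover fully. The empty-vector group also accounts for lentiviral transduction. The day 11 burden finally combines survival, seeding and outgrowth, so it cannot identify which step was affected.

The result would be strong evidence that HDAC2 promotes lung colonisation by these NOS1-overexpressing B16F10 cells and is needed for its full efficiency. HDAC1 and HDAC3 blots could clarify the mechanism, but the conclusion does not depend on them. Dependence on NOS1 and effects on escape from a primary tumour would remain separate questions.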